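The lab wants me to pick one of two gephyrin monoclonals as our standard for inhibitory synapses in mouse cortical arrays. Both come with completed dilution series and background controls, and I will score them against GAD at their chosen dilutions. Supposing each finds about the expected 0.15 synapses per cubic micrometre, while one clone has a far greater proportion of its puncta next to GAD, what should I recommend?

My first instinct is to take the clone with the greater proportion, so I should ask whether that would cost me any synapses. It can when the choice is between dilutions. Some validated glutamate receptor antibodies in cortical arrays keep looking equally synaptic as they are thinned out, even as their detections drop by half or more.

Here the dilution series are done, and the two clones reach the same density. There is no hidden loss to weigh against the better proportion, and neither count is suspiciously high for inhibitory synapses. Density would serve to break a near-tie, but this would not be a close contest.

I can therefore rank them in the normal way. I will check section alignment, count gephyrin puncta measuring at least 0.2 × 0.2 µm on two successive sections, and calculate the proportion adjacent to GAD. As with any new standard, I will examine the leading clone's images and test it on gephyrin knockout material. Once it passes, I will recommend the clone with the higher proportion at its existing dilution.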